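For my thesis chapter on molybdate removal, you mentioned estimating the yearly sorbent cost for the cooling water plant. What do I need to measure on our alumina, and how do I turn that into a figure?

The key measurement is working capacity, meaning the molybdenum retained per kilogram of alumina when the outlet reaches your discharge limit. Measure it in a column with real plant water, because batch isotherms in clean solution usually overestimate it and make the cost look too low.

Pack a weighed amount into a column at least 20 particle diameters wide, and run it at the plant's pH and intended contact time, with 5 to 10 minutes a reasonable start. Plot outlet concentration against volume, integrate the difference between inlet and outlet up to your limit, and divide by the dry mass. Run it in duplicate, and record phosphate, silica and sulfate, which compete for sites. If you plan to regenerate, repeat for at least five cycles, measuring capacity, alumina loss and reagent use, since caustic dissolves some alumina.

From the plant, get the yearly volume to be treated, usually the blowdown, and its average molybdenum concentration. Volume multiplied by the concentration removed gives the yearly load. Divide that by working capacity to get the alumina needed for single use, then multiply by the delivered price. Keep everything as Mo, since molybdate weighs 1.67 times as much.

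As an illustration, removing 5 mg/L from 10,000 m³ a year captures 50 kg of Mo. At 2 g/kg, that takes 25 tonnes of alumina, or $50,000 a year at $2/kg. If each charge lasts five runs at an average of 1.6 g/kg, you need 6.25 tonnes, costing $12,500. Add disposal, pH adjustment and any regeneration chemicals and eluate treatment as separate lines, because they can cancel that saving.

In the thesis, report low, central and high estimates, both per year and per cubic metre, with the date of your price quote. Capacity and lifetime will probably dominate the uncertainty. If there's no time for columns, use batch uptake in plant water at the inlet concentration and label the resulting cost a lower bound.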